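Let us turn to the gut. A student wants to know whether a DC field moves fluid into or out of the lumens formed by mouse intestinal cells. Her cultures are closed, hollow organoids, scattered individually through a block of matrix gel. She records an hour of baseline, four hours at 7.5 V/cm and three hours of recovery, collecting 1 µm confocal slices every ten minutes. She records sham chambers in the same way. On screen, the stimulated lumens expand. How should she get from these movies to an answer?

Begin by asking whether anything besides transport could set the sign of the volume change. There is a preparation in which that happens. A dome is continuous with a flat monolayer, and a field sets that monolayer migrating. The movement probably damages the rim, and the dome can deflate even though it would inflate if the sheet stood still. With domes, you stall migration by partial PI3K inhibition and analyze only the stationary regions.

Now look at what she has grown. Each organoid is a closed body on its own in gel. No sheet is attached to it, so no sheet can pull on it. She can read the volumes in the usual way, and a migration inhibitor would only add a drug that might disturb transport.

First, she outlines the lumen in every slice. She follows the inner boundary, so that changes in wall thickness are not counted as fluid. Summing the areas and multiplying by the slice spacing gives the volume.

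Second, she divides each organoid's volume at every time point by its mean during the baseline hour. This puts large and small organoids on one scale.

Third, she checks sudden falls against the images. A stretched wall can burst, so she records ruptures separately and does not mistake them for outward pumping.

Fourth, she compares the normalized curves with those from the sham chambers, since organoids can enlarge without any field. She averages within each chamber, uses independent preparations as replicates, and plots the recovery period to see what happens once the current stops.

If the stimulated lumens gain more volume than the shams, she concludes that the field drives net fluid inward. To probe the mechanism, she can then ask whether ouabain, bumetanide or a CFTR inhibitor weakens the response. One proposal is that ions crowd at the outer surface, cross the wall and draw water after them, but that idea rests on modeling. Her conclusion about direction does not depend on it.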